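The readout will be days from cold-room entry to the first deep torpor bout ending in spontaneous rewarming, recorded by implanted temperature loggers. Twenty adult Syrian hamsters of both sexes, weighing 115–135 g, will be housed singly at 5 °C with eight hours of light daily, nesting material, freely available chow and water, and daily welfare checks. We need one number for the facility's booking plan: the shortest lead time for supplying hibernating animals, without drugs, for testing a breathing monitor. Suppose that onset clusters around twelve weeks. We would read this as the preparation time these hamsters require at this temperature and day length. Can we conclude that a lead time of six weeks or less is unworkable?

The endpoint suits the purpose. Implanted loggers should catch bouts that daily checks miss, and spontaneous rewarming distinguishes torpor from failing thermoregulation. Twenty animals of both sexes should reveal a cluster at twelve weeks well enough to separate it from six. Cold, short days, single housing and nesting material all favour hibernation.

The difficulty lies in moving from the time observed to the time required. The facility wants the shortest drug-free lead time, whereas the study measures onset under one regime, and that regime includes unlimited food. Temperature and day length are named in the conclusion, but feeding is not.

That omission could matter considerably. Torpor saves energy, and a hamster with unlimited chow can meet the cost of staying warm by eating. Syrian hamsters also typically lose mass before hibernating, rather than fattening. Part of a twelve-week delay could therefore be the time that well-fed animals of 115–135 g take to reach a permissive body condition. A controlled reduction in food might shorten it substantially in the same room. This is not assured, since these animals rely on stored food and need to eat between bouts, but nothing in the design tests it. Tightly clustered onsets would not help, because all the animals share the same diet and similar starting weights.

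Twelve weeks would thus be a reasonable booking estimate for freely fed hamsters, but it would not show that six weeks or less is unworkable. I recommend randomising the twenty animals, balanced by sex and weight, between free feeding and a measured, restricted ration, with hoarded chow accounted for and veterinary-approved limits on weight loss and failure to rewarm. The booking figure should come from the faster regime that reliably and safely supplies hibernating animals.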